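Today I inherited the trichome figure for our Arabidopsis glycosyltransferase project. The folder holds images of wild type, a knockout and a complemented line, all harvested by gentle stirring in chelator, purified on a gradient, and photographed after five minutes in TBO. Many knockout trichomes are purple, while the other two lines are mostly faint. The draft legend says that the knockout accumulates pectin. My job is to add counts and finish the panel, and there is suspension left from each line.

I should restain before I count anything. Faint is how stirred wild-type trichomes ordinarily look at five minutes, gradient or no gradient. That timing suits vortexed cells, and stirred ones should have about sixty minutes. If wall damage is what admits the dye, which is plausible but unconfirmed, our knockout might merely be fragile.

I'll move each line into PBS, pipette 20 µL portions with a cut tip, and add 20 µL of 0.02% TBO. After 5, 30, 60 and 120 minutes under foil, I'll sort cells into purple, faint and clear. The panel will use one incubation, an hour or longer, at which all three positive fractions have flattened. I'll also run a vortexed portion to check the dye, plus Ruthenium Red on every line.

If the other lines catch up, these images cannot support accumulation and the legend must go. I would suspect low pectin in a line only if it stayed weak in both long TBO and Ruthenium Red. Any statement about amounts will need wall chemistry.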